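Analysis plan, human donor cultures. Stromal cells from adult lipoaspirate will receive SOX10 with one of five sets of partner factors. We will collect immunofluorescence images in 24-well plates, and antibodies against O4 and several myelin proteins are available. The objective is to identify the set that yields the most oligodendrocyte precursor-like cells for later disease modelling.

All five sets share SOX10, which alone induces O4 and proliferation without full conversion in rat adipose stromal cells. Our provisional endpoint is therefore the percentage of cells that are small-bodied, branched and positive for myelin-associated glycoprotein (MAG), at weeks four and six. In rat cultures, MAG is initially absent and marks conversion early, from three to four weeks, whereas MBP, MOG, CNPase and O1 are present beforehand. Human cells may differ, so we will establish timing afresh and reject any marker widespread in vector-only or SOX10-only wells.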